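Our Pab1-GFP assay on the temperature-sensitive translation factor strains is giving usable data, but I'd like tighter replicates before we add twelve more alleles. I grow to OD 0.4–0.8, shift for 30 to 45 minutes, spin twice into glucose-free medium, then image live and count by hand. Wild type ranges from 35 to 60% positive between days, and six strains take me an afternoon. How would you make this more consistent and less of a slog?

I'd tighten culture density and timing first, then fix the cells and automate the counting. Your OD and shift windows are both wide, and granules keep changing while live samples wait for the microscope.

1. Grow overnight at the permissive temperature, dilute into one batch of medium, and allow at least two doublings. Harvest at OD 0.5 to 0.6, inoculating slow alleles more heavily.
2. Try a shift of exactly 10 minutes, using prewarmed medium in a shaking water bath. An hour at 37°C can itself suppress granules, and 30 to 45 minutes may too, so test wild type after 0, 10, 20, 30 and 45 minutes and use a shift that keeps induction near its unshifted level. Stagger strains or small batches by a few minutes.
3. Prewarm the glucose-free medium and standardize the spins, removing all the supernatant. Residual glucose suppresses granules, and cooling may let mutants recover. Starve for exactly 10 minutes at the restrictive temperature, since granules can start resolving by 30.
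4. Add formaldehyde directly to 3.7% for 15 minutes, wash twice in PBS, and image within a day or two, keeping samples cold and dark. Compare live and fixed wild type once, including unstarved cells, because fixation can alter foci and dim GFP.
5. Settle cells in a concanavalin A coated glass-bottom 96-well plate. Choose fields in transmitted light and take stacks at 0.4 micron spacing with constant exposure, aiming for 200 cells per sample.
6. Segment with Cellpose and detect foci in CellProfiler or Fiji. Check against a few blinded hand counts, then lock the settings.

Run three independent cultures per allele on different days, with wild type in every batch, and compare within each day. Include a shifted sample with glucose, since some translation mutants may form foci from the shift alone. For alleles that need longer, try an hour at 33°C, and confirm inactivation before trusting a negative.

Before adding the new alleles, try wild type in duplicate on three days. If it still varies by more than about ten percentage points, replace the spins with rapid filtration and a warm rinse. If fixation loses granules, stay live with starts ten minutes apart. You can develop the counting on existing images now, which will also show how much variation came from scoring.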